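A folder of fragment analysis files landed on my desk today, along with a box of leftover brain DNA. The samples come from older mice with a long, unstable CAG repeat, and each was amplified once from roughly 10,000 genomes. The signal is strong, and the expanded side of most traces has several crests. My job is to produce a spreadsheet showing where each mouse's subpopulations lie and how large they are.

What catches my eye is that every crest rests on a single amplification. Ten thousand genomes sounds ample, yet such crests can move and change height when the PCR is repeated. Perhaps few long templates actually amplify. Sampling variation is about 1/√(Nef), for N copies, amplifying fraction e and peak share f. A crest holding a tenth of the molecules would vary by about 3% if everything amplified, but by about 30% if one template in a hundred did. The evidence is thin and the cause unsettled, so I should measure the scatter myself.

I'll pilot about eight separate PCRs on a few samples, reinjecting one product to see the instrument's contribution. Then every mouse gets at least three to five fresh reactions, or (s/d)² if that is more, with s the pilot standard deviation and d my target standard error.

After normalizing by area, I'll fit Gaussians and match them between reactions. Each spreadsheet row will carry means, standard deviations and how many reactions showed that crest. If few recur, I'll report averaged distributions and expanded fractions.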